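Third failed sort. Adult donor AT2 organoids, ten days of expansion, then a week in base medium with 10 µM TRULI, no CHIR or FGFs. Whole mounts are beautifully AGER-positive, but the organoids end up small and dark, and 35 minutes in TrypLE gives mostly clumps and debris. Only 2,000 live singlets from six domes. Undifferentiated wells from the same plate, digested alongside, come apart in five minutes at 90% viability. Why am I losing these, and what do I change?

Most likely it's the induction medium. TRULI without CHIR and growth factors gives strong AGER, but can leave adult organoids compact, unhealthy and very hard to dissociate. AT1-like cells are also thin and tightly joined, so they tear before they separate. Your undifferentiated wells clear the enzyme of blame.

The first thing I'd change is to add the 10 µM TRULI to complete expansion medium for the week, feeding every two to three days. AGER induction doesn't need withdrawal, and the organoids keep growing. Expect AT2 cells mixed with largely transitional AGER-positive cells, and still up to 30 minutes of digestion. The gain may vary with your medium, so compare both recipes by live AGER-positive singlets per dome. If needed, induce smaller organoids, after five to seven days of expansion, and take the earliest of days 3, 4 and 5 with acceptable AGER.

To locate any remaining losses, stain an intact dome with calcein and propidium iodide. Dark organoids can simply be compact, but dead cores mean you should feed more often and try 2 to 5 µM TRULI. If they're alive, sample a digest every five minutes. Viability falling while clumps persist confirms digestion damage. If good singlets disappear only at the sorter, widen the scatter gates, since these cells may sit well away from AT2 cells.

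For harvest, remove the Matrigel with dispase at about 1 to 2 U/mL for 20 to 30 minutes at 37°C. Wash, then give five minutes in calcium-free PBS with 2 mM EDTA to loosen junctions. Digest in five to ten minute rounds of TrypLE or Accutase, pipetting gently. After each round, let the clumps settle and move the released cells into cold medium with 2% BSA, DNase and 10 µM Y-27632, so that only the clumps see more enzyme. Try Accutase in the pilot if you sort on AGER, and check that the epitope survives. Use BSA-coated tubes and a 100 or 130 µm nozzle at low pressure.

If yields stay poor, differentiate as a monolayer on laminin or dilute Matrigel, where the enzyme reaches every cell. If the sort is only for RNA, I'd switch to nuclei or lyse whole organoids, because the few survivors may well be your least differentiated cells.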